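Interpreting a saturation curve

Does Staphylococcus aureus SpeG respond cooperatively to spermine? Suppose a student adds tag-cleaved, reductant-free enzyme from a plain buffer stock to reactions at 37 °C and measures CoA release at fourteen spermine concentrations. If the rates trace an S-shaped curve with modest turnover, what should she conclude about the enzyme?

She can conclude only that it behaves this way in that assay. The spermine curve becomes hyperbolic when polyamine pre-incubation is joined with detergent, a lower temperature, far less enzyme and more acetyl-CoA. Turnover rises and half-saturation falls, lifting apparent efficiency by over three orders of magnitude. Replicating the original assay would never reveal this.

Because the gain has not been traced to any one change, she should make them together. Enzyme is stored with 4 mM spermine in 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. A 40 nM working stock containing 0.4 mM spermine is diluted twentyfold into buffer with twice each final substrate concentration, allowing for carryover. An equal volume of 2 mM acetyl-CoA starts the five-minute reaction at 22 °C. Product must accumulate linearly, particularly at low spermine, before Hill and Michaelis–Menten fits are compared.

A changed curve would not prove that pre-incubation was responsible. That requires enzyme kept polyamine-free and otherwise treated identically. She should repeat the series with this control and report the curve shape together with the conditions and order of addition.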